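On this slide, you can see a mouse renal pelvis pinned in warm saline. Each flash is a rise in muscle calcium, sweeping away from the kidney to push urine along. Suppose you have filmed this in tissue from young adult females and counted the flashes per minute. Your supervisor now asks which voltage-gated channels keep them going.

Dihydropyridines are not interchangeable in this tissue. At 1 µM, isradipine can extinguish the flashes, while nicardipine leaves their rate and reach intact. Either result alone could fool you, because Cav1.3 is an L-type channel that resists these drugs somewhat, and isradipine also inhibits T-type channels. Both explanations remain unproven here.

So test each drug from 1 nM to 10 µM, alongside vehicle and the T-type blocker TTA-A2. Submicromolar suppression by both dihydropyridines argues for L-type dependence. If isradipine works and nicardipine fails, claim only isradipine sensitivity, and let TTA-A2 test T-type involvement.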